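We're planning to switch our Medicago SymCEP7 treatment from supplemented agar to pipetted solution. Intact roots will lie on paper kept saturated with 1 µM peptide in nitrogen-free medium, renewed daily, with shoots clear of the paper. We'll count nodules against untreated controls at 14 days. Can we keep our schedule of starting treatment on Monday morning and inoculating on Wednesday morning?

Peptide going stale is the obvious concern, but daily renewal takes care of that. You are also carrying a dose and timetable over to a new delivery method, which can go wrong if the method gets around a barrier and lets more compound arrive sooner.

That is probably what happens when SymCEP7 is put on petioles, avoiding the root endodermis. There, 1 µM reduces and delays nodulation, 100 nM has no detectable effect, and 10 pM to 10 nM promotes it, even without pretreatment.

Your change opens no such shortcut. The solution touches only the outside of intact roots, so the peptide faces the same endodermis whether it comes from paper or agar. Root conditions still apply: about 1 µM, with about 48 hours allowed for it to reach the vasculature. Monday morning to Wednesday morning provides that interval, so keep both your concentration and your schedule.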